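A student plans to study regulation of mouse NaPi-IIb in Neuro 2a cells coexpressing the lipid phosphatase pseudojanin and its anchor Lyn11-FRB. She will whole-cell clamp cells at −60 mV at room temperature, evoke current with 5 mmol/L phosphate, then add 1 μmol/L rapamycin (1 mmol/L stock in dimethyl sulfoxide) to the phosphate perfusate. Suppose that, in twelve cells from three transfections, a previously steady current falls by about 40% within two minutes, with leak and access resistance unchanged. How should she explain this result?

I first ask what arrives when the perfusate changes. Rapamycin joins pseudojanin to Lyn11-FRB at the plasma membrane, but it also inhibits mTOR and brings 0.1% dimethyl sulfoxide. That much solvent adds about 14 mOsm of a freely permeating solute and is unlikely to remove 40% of a transport current. Effects of mTOR on transporter abundance should take much longer than two minutes at room temperature, whereas recruitment and lipid depletion fit that timing well.

Next I consider the pipette and the phosphate. Dialysis can wash out ATP, and sustained uptake can build up phosphate inside the cell, so either could cause rundown. But the current was steady beforehand, and rundown would have to begin just as rapamycin arrived in twelve cells. Unchanged leak and access resistance also argue against a deteriorating recording. Phosphate at 5 mmol/L is well above saturation, so small delivery changes would barely register.

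Then there is the enzyme itself. Pseudojanin carries both a 5-phosphatase that removes PI(4,5)P2 and a Sac domain that removes PI4P. Both lipids will fall, so I can't assign the effect to PI(4,5)P2 alone.

I would explain the result as reduced NaPi-IIb current caused by depletion of plasma membrane phosphoinositides, meaning that full activity depends on PI4P, PI(4,5)P2 or both. It does not establish direct lipid binding. Catalytically dead pseudojanin is the natural confirmation, covering drug, solvent and recruitment together, and I would expect its current to stay steady. Versions with only one active domain would then help identify which lipid matters.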